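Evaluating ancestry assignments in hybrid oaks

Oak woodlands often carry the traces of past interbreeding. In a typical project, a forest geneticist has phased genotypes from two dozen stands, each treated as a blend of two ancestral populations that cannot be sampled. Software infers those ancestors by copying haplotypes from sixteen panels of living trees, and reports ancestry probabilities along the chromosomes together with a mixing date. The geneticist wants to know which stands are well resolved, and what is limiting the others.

An unsampled ancestor is visible to a copying model only through its living relatives. Two very different ancestors thus look alike when each panel is equally related to both, and across natural populations their Fst may bear almost no relation to expected accuracy. The statistic Rst measures the contrast that the panels actually offer.

Begin by sorting segments into partial ancestral genomes, a and b, according to their highest probability. Exclude stands with hardly any sequence assigned to the minor ancestor, as Fst cannot be interpreted there.

Next, find Fst (F) for a against b, and for each against every panel p. The number of assigned haplotypes varies by site, so apply the Weir–Cockerham estimator with local counts, dividing the summed numerators by the summed denominators. Then compute:

Rst = mean over panels of [F(a,p) − F(b,p)]² / (0.5 × [F(a,p) + F(b,p)]).

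An equidistant panel contributes zero, however far apart the ancestors are.

For haploid ancestry probabilities X at G positions, expected accuracy is:

E[r²] ≈ [ΣX² − (ΣX)²/G] / [ΣX − (ΣX)²/G].

For a diploid tree, substitute X = X₁ + X₂ and increase the denominator by 2ΣX₁X₂.

Interpret the three quantities jointly. When accuracy and Rst are both low, suspect the panels, all the more if the ancestors are well diverged. When accuracy is low despite high Rst, consider ancient mixing or a very slight minor contribution.

No threshold defines adequate Rst, so order stands fitted with comparable panels. For those ranked last, see whether one panel is the nearest to both ancestors, and obtain a date by an independent method. A narrow bootstrap interval can surround a date that is much too recent.

Finally, expect Rst to explain only a small share of the variation in expected accuracy, perhaps a tenth. Its support is limited and comes from human data. Expected accuracy itself assumes a correct model and tends to run high, especially with poor donors. Check both by simulating hybrids and withholding their true parent populations from the panels.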